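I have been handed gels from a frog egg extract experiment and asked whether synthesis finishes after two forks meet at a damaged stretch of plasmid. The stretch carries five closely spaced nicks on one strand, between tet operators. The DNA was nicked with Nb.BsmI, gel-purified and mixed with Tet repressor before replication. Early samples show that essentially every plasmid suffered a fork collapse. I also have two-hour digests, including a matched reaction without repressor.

I will normalize the fragment spanning the nicks to a control fragment and the no-repressor reaction, then read it as usual. Complete collapse without repair leaves about half the control signal, allowing for replication efficiency, so a clear excess means completed synthesis.

Five clustered nicks would worry me if Cas9 nickase had made them, because stacked targets can suppress repair, probably through Cas9 staying bound. These came from Nb.BsmI, which purification removed, and Tet repressor permits repair. I have no reason to reduce the number of sites, so I will quantify these gels.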